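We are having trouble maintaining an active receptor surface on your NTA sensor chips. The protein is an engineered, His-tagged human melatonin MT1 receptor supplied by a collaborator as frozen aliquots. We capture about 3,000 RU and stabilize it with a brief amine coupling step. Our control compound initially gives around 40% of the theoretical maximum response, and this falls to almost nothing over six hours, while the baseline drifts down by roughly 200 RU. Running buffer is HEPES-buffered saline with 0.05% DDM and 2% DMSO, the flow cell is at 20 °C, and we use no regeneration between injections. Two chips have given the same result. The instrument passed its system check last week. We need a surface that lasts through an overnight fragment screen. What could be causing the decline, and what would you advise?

The receptor is most likely unfolding on the chip as DDM washes away its remaining lipids at 20 °C. The 200 RU drift is only about 7% of your capture, so protein loss cannot explain the decline.

Add 0.01% cholesteryl hemisuccinate (CHS) to your DDM, or try 0.01% LMNG with 0.001% CHS, in both sample and running buffers. Run at 10 °C, and capture straight from a freshly thawed, spun aliquot.

The next possibility is that your control stays bound and blocks later injections, since potent ligands such as 2-iodomelatonin dissociate slowly. To distinguish the two, prepare a fresh surface and wait six hours before the first injection. A normal response points to occupancy, so switch to a weaker control that returns to baseline. Little or no response means the receptor is decaying by itself.

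Amine coupling and DMSO may also contribute. An initial 40% is workable for a GPCR, but compare with an uncoupled surface and with 1% DMSO, normalising for captured protein. If coupling is harmful, use an anti-His antibody surface or request a biotinylated Avi-tagged construct for streptavidin capture.

Ask your collaborator exactly what was engineered, whether the aliquots contain ligand, and in which buffer stability was measured. A construct that is stable in membranes or with ligand bound may be short-lived when empty in DDM, particularly if truncation or cysteine substitution removed a lipid anchor.

If these changes are insufficient, nanodiscs in detergent-free buffer are the best fallback, with empty discs as the reference. Alternatively, omit coupling and screen in blocks of about two hours, stripping with 350 mM EDTA, recharging with nickel and recapturing from a chilled rack.

Before committing the library, do an overnight trial with only buffer and hourly control injections, aiming to retain at least 70% of the starting response. Keep those controls in the screen to correct for decay, and retest hits on a fresh surface.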